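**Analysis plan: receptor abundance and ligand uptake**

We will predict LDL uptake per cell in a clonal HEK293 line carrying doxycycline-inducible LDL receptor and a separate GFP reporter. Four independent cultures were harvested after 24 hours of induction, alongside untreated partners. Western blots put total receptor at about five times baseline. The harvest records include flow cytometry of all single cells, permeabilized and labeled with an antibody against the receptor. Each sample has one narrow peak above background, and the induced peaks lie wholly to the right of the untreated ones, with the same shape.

**Choice of input.** We will use the blot ratio as the per-cell induction. That choice fails when only some cells accumulate a protein, because the lysate then understates the responders and overstates the rest. Even expression of GFP would leave this possibility open, since different proteins can be made and degraded differently. Here, however, the receptor itself was measured cell by cell in the same harvests, and the entire population moved together. No further staining or correction for a responding fraction is needed.

**Estimation.** We will subtract background from unsaturated receptor bands, normalize to total protein, and divide each induced value by that of its untreated partner. We will average the log ratios, calculate a 95% t interval with cultures as replicates, and transform back to fold changes.

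**Prediction.** The uptake model will contain one cell population, with baseline receptor abundance multiplied by the estimated ratio. We will rerun it at both confidence limits.

**Reporting.** The existing histograms will accompany the blots. The estimate will apply to this clone, dose and induction time.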